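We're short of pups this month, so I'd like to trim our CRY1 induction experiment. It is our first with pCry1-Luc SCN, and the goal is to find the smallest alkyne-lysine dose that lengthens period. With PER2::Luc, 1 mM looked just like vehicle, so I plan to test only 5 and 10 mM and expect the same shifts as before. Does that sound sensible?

Keep 1 mM, since it may be your answer. PER2::Luc modifies a binding partner of CRY1, and that line seems less sensitive than pCry1-Luc, which has normal PER2. Add 0.7–1 h to each previous dose's effect. This predicts clear lengthening at 1 mM and up to about twice your old shifts higher up. Power the low dose for a cautious 0.6 h, spreading the work across litters if necessary. The estimate has little evidence behind it, so begin with a small run of both lines on one virus lot.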